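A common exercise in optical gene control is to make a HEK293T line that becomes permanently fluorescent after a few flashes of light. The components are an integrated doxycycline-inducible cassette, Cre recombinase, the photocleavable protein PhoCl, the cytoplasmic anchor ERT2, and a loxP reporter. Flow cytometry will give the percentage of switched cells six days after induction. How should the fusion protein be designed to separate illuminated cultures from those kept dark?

Two separate events produce the signals in this experiment. Light turns PhoCl briefly from green to red, whereas lasting reporter fluorescence requires Cre to recombine DNA. The first does not guarantee the second. In these cells, Cre with PhoCl and ERT2 on both sides can change colour normally and give no detectable recombination. Its quiet dark control makes it look deceptively sound. The reason for the failure has not been determined.

The design that works is Cre-PhoCl-ERT2-ERT2. Use the whole Cre protein, attach nothing to its N-terminus, and connect the two anchors with a flexible linker of seven glycine and serine residues. Both then leave with a single cleavage.

Some dark recombination remains, and strongly expressing cells show at best about a twofold light response. Therefore, collect low expressers before installing the reporter, and titrate doxycycline from starting doses of 2 and 10 nM. Compare lit and dark cultures at each dose, because weaker expression reduces the wanted recombination as well. Choose the dose that keeps background low while leaving enough switched cells to use.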